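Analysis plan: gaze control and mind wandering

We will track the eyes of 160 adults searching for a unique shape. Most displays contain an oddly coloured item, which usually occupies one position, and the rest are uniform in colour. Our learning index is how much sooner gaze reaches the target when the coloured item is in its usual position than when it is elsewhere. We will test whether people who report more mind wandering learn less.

Easily captured viewers have more to suppress, so this index partly reflects distractibility. We will therefore measure capture as latency with the distractor elsewhere minus latency on uniform displays, using separate "elsewhere" trials for each score. We will report the index's correlation with mind wandering before and after partialling out capture.

Because a few extreme viewers can create apparent reliability, we will recompute split-half reliability and both correlations without robustly identified outliers on the odd-versus-even plot. Only an association surviving both checks will be attributed to learning. Whether eye tracking improves reliability remains unproven.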